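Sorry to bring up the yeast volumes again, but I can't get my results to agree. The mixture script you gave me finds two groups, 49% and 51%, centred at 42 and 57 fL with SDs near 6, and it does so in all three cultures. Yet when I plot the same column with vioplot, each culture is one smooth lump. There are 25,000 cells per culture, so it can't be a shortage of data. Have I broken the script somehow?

I doubt you've broken anything. The likeliest cause is vioplot's default smoothing, which can merge groups this close even with 25,000 cells. Two equal groups 15 fL apart with SDs of 6 overlap so much that the dip between them is only about 13% below the peaks, so it is easily erased.

To check, run diptest::dip.test(x) on each culture, where x is your volume column. A small p-value is evidence against a single peak however smooth the violin looks, provided the volumes aren't heavily rounded. Your groups are near the test's detection limit, so a larger one wouldn't rule them out. Plot one culture with hist(x, breaks = 100, freq = FALSE), then overlay the fit with curve(0.49 * dnorm(x, 42, 6) + 0.51 * dnorm(x, 57, 6), add = TRUE).

- If you see two shallow humps that follow the curve, the violin was hiding them. Redraw with ggplot2's geom_violin(bw = 1), which sets the smoothing bandwidth to 1 fL. The dip vanishes entirely at about 4.5.
- If you see one peak that the curve misses, the script may be splitting a single broad or skewed population, since it returns two groups whenever you ask for two. Compare it with a single lognormal fit, trusting the overlays more than BIC, which rewards tiny improvements with 25,000 cells.
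- If the range looks wrong, check that both analyses use the same filtered rows. A few large clumps can stretch the axis and squash the detail.

I expect the first, because splitting a skewed population usually gives unequal SDs. In that case, use the histogram with both fitted components as your figure. Before calling them distinct cell types, check under the microscope whether they could simply be unbudded and budded cells.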